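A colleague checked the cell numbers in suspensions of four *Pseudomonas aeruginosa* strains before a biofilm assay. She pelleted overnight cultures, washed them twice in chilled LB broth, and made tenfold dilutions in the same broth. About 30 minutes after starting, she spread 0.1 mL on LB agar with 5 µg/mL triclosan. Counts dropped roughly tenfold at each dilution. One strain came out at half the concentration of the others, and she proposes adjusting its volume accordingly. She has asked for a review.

Her counts can be used as they stand. A low result for one strain on these plates does call for a look at the handling, because about half an hour in PBS can keep viable, normally resistant *P. aeruginosa* from forming colonies on LB-triclosan. That loss varies by strain and appears to vary with plating density. Where it applies, the remedy is to process in LB or to select on Vogel–Bonner minimal agar.

Here, both washes and all dilutions were already in LB. The cells never met PBS, and pure cultures handled in broth recover normally on this agar. Chilling will have limited growth during the work, and the orderly tenfold steps are what a sound dilution series should give. There is no reason to change the medium, repeat the plating or apply a recovery correction.

She should choose plates with well-separated colonies and calculate CFU/mL = colonies × dilution factor ÷ 0.1 mL, averaging replicates as usual. The volume needed for each strain is the target CFU divided by its CFU/mL. Using twice the volume of the weaker suspension, and making up the final volumes equally, is appropriate.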